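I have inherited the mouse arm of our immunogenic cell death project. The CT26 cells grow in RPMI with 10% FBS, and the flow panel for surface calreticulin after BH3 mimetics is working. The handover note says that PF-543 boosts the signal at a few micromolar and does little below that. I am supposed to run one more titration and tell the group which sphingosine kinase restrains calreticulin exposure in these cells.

A quick repeat in growth medium could have me naming SphK2 when blocking SphK1 is enough. FBS carries sphingosine-1-phosphate (S1P), so my cells may keep receiving the product after I have shut down the enzyme. Even a knockout could be masked that way.

I will therefore change the serum first. After 24 hours in complete medium, I will rinse and treat in 5% delipidated FBS, with 5% ordinary FBS alongside. Each medium gets its own submaximal mimetic dose, since lipid removal may sensitize cells, and a PF-543 titration with and without mimetics for 20–24 hours. Within each, I will divide the combination signal by the signal from mimetics alone.

The deciding dose is 100 nM. Enhancement there in delipidated serum would support SphK1 inhibition being sufficient under those conditions. I will favor SphK2 or another target only if micromolar drug is still needed despite confirmed inhibition of mouse SphK1.

The masking idea is unproven and rests on one human line, so I will check whether restoring albumin-bound S1P suppresses any nanomolar effect.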